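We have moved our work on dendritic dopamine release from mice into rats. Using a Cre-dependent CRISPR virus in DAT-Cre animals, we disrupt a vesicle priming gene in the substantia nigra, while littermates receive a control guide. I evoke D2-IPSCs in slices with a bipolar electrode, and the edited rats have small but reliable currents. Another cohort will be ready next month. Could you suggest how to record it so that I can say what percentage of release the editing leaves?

Base the percentage on currents recorded while norepinephrine axons are suppressed. Your electrode excites those axons, their transmitter activates D2 receptors, and your editing spares them, so a raw ratio overstates survival. In mice, this input is minor in controls but can supply about half of a small mutant response. That evidence is limited and may not transfer to rats, so measure it in yours.

1. Record one cell per slice with AMPA, NMDA, GABA-A and GABA-B receptors blocked. Wait at least five minutes after break-in.
2. Give five pulses at 40 Hz and 250 µA every minute. Average three stable peaks to get B.
3. In both groups, apply the α2 agonist UK14,304 at 1 µM for about eight minutes to inhibit the axons through their autoreceptors. Average three steady peaks to get U.
4. Switch to 1 µM idazoxan for about eight minutes and average three more. Recovery toward B separates drug action from rundown.
5. Average within rats, then across them. Report 100 × mean U(edited) / mean U(control), bootstrapping rats for the confidence interval, with the ratio of B values beside it.
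6. Calculate B − U and (B − U)/B for each cell. Expect similar absolute losses but a larger fractional loss in edited rats. Equal fractions suggest rundown or an action on dopamine neurons.
7. Compare currents evoked by 1 and 10 µM dopamine, divided by capacitance, to test responsiveness. Verify that tetrodotoxin and sulpiride each abolish the residual.

Sulpiride subtraction cannot replace step 3, because both inputs use the same receptors. Call your result UK14,304-resistant D2 transmission, since suppression may be incomplete and current need not track release linearly. Any remainder could also reflect protein that persists after editing.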